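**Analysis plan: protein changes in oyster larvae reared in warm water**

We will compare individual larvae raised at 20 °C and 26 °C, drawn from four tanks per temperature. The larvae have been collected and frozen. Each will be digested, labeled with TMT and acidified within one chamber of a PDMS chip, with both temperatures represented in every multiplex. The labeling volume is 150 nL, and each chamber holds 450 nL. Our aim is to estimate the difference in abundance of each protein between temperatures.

The conventional preparation ends with hydroxylamine and then formic acid, but within PDMS this pairing can cause channel darkening and bubbles that displace sample. We will therefore quench with Tris. TEAB will remain the buffer, because the Tris quench avoids the problem without its removal.

**Preparation.** Channels will be treated with 0.01% dodecyl maltoside for one hour, rinsed and dried. Albumin will be excluded because it competes for TMT and can sharply reduce identifications. Digests will contain no protease inhibitors. Labeling will run for one hour, with TMT made up immediately beforehand in 10% acetonitrile and 100 mM TEAB.

**Quenching and acidification.** Each chamber will receive 50 nL of 200 mM Tris, pH 8, for a final 50 mM. The chip will be shaken for 60 minutes, since the customary 15 may not even complete mixing. We will then add 200 nL of 10% formic acid, giving 5% in 400 nL. A 55-minute incubation at 40 °C will degrade the acid-cleavable lysis surfactant. Samples will be pooled and desalted on C18.

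**Validation.** Support for the substitution is qualitative, with no established mechanism or concentration threshold. Before processing larvae, we will image a reagent-only chip after every addition. Acidified chambers must look as clear as they did after labeling. Otherwise, we will repeat the blank without quencher, and then without TEAB. An unlabeled peptide introduced after quenching must remain free of tags, or we will increase the Tris concentration or incubation time.

**Data analysis.** An initial search will treat TMT as a variable modification. Fully labeled matches will be reported separately, since counting any tagged match overstates completeness. Chambers with visible bubbles will be excluded before treatment identities are revealed. Normalized log reporter intensities will be modeled with temperature and multiplex as fixed effects and tank as a random effect, controlling the false discovery rate at 5%.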